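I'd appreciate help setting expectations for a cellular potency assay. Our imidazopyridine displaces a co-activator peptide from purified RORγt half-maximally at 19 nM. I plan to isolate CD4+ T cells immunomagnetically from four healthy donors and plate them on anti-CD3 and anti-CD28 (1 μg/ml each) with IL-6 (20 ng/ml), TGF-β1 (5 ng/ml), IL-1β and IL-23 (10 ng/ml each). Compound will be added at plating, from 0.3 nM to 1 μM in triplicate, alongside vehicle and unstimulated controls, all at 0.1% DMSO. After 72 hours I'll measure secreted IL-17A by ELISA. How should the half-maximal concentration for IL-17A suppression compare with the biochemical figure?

Our 19 nM comes from purified protein, where the compound has free access to its target. In cells it must reach the nucleus, compete with endogenous ligands and escape binding to any serum proteins. A drug-like imidazopyridine should enter readily, so we expect a modest loss of potency.

Th17 polarisation protocols often assume naive cells, whereas total CD4+ preparations include memory cells, which will probably supply much of our IL-17A. Those cells still rely on RORγt, and compound is present from plating, so this is more likely to leave some residual secretion than to move the midpoint greatly.

Could toxicity imitate inhibition? It would have to remove or arrest a large share of the cells at tens of nanomolar. Nothing here suggests that, our top dose is only 1 μM, and DMSO is matched. A viable cell count at harvest would confirm it.

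We should expect dose-dependent suppression with a half-maximal concentration a few times the biochemical figure, roughly 30 to 150 nM. The planned range should capture that. We should fit each donor separately and let the lower plateau float, since suppression may be incomplete.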